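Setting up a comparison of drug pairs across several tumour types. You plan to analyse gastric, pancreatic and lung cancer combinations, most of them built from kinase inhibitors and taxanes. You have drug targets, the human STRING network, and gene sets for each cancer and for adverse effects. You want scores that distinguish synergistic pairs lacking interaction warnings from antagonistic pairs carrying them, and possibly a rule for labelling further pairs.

A quick ranking by distance to toxicity genes would point to the wrong group as the one with warnings. In most cancers, raw shortest-path separation puts the synergistic, unwarned pairs closer to toxicity and disease genes alike. This may come from larger or more central target sets, or from real toxicity of the drug classes.

To distinguish the groups, propagate and then test enrichment.

1. Filter STRING to edges scoring over 400.
2. Seed a random walk with both drugs' targets, setting the restart probability to 0.5.
3. Order the non-seed genes by probability. Draw a line between the curve's first and last points, and retain genes above the point farthest from it.
4. Apply positive-tailed, preranked enrichment to separate disease and toxicity sets containing 5–500 genes.
5. Compare normalized enrichment scores between groups in both directions, treating gastric, pancreatic and lung cancer separately.

Disease sets mostly score higher in synergistic, unwarned pairs, and general toxicity and liver injury sets in antagonistic, warned pairs. Cardiotoxicity and neurotoxicity stay higher in the synergistic group, so that result is no sign of a broken pipeline.

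If you need labels, voting is one option. Choose discriminating sets and fit their cutoffs inside training folds. A disease set votes +1 at or above its cutoff and −1 below it, and a toxicity set does the reverse. Average within each category, then across categories, and call positive scores effective. Expect to miss about half of the synergistic pairs that carry warnings. Inspect each cancer, because the rule can miss every warned pair in one.

The group differences may follow synergy or drug class rather than harm. Before any safety use, run both methods on held-out warned and unwarned pairs matched for synergy and class. Include random targets matched for number and degree, unrelated sets, and toxicity sets cleared of disease genes. Retain separation if it finds warned pairs reliably and enrichment adds nothing.

For the present comparison, use enrichment and check lasting heart or nerve signals against toxicity measurements.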